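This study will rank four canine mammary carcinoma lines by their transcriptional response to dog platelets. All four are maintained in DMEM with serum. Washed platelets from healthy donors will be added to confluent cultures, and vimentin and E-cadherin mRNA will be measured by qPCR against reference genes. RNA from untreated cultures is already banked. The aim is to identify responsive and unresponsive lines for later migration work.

Each expression value arises after platelets pass through medium, reach the cells and signal to them, so it reflects the medium as well as the line. DMEM supplies roughly 1.8 mM calcium, which may activate platelets prematurely and lower induction. Ranking lines in plain DMEM could therefore mislabel a responsive one. Classification will follow an EGTA calibration.

1. Platelets will be held at room temperature in PBS with 0.2% disodium citrate and 1% BSA, at 2.5 × 10⁸/mL.
2. Cultures in 12-well plates will receive 440 µL of fresh medium. For each line, six EGTA levels (0, 1, 1.5, 2, 2.5 and 3.5 mM) will be crossed with buffer, platelets and TGF-β at 20 ng/mL.
3. EGTA will go in immediately before 40 µL of platelets, with buffer completing 500 µL, for 2 × 10⁷ platelets/mL. Each 1 mM of EGTA requires 5 µL of 100 mM stock.
4. Monolayers will be rinsed and lysed at 18–20 hours. Induction will be calculated as 2^(−ΔΔCt) against buffer wells at the same EGTA level.
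5. The working dose will maximize platelet-induced vimentin without altering basal expression, TGF-β responsiveness or attachment. It is expected near 2 mM. Doses will not be pooled, because induction can collapse beyond about 3 mM.
6. The benefit of chelation will be reported separately, as induction at the working dose divided by induction without EGTA.
7. Basal vimentin will accompany every ranking, since cells that start high can show small fold changes. A fall in E-cadherin will not be required, as it can persist during strong vimentin induction.

The approach rests on sparse evidence and an unconfirmed mechanism, so the EGTA-free wells will establish whether it helps in dog cells. Any change of medium will trigger recalibration. Chelated cultures will not be used to draw conclusions about junctions or aggregation.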